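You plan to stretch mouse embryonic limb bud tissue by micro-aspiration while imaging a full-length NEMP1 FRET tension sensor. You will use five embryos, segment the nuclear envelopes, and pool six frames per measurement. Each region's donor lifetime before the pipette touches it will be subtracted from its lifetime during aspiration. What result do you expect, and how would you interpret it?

**Model answer**

The result is a difference from a baseline, so it matters how that baseline is made. A comparator that is itself an intervention can push the reading in the treatment's direction, shrinking or reversing the difference. Truncated NEMP1 controls have this problem in limb buds: they read longer than the sensor, and subtracting them implies negative tension.

Such an error needs a comparator that has been altered. Here it is the same intact sensor in the same region before contact, with no truncation, vehicle or sham to add an effect.

The ordinary subtraction is therefore sound. Stretch should reduce FRET and lengthen the mean lifetime, giving a positive difference. Calculate it from the slower decay component, since the fast one is probably autofluorescence, and report it across the five embryos as increased tension relative to rest.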